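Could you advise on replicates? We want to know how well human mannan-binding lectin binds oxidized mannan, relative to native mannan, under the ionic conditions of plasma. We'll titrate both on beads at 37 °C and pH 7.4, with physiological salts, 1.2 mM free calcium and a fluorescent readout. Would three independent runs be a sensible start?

Yes, once we know what you'd be replicating. Unlike materials sharing one buffer can be misranked when that buffer suits one better and differs from the conditions of interest. With this pair, the customary 5 mM calcium can exaggerate the oxidized polymer's weakness, despite ample calcium per carboxylate, and 30 mM or more restores part of its signal.

However, you're asking about plasma conditions, and your free calcium matches them. Any disadvantage at that level belongs in your answer.

Keep your single buffer. Make fresh dilutions on three days, with both polymers and blanks on each plate. Calculate the ratio of concentrations giving equal, unsaturated signals in each run, and report its geometric mean and spread.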